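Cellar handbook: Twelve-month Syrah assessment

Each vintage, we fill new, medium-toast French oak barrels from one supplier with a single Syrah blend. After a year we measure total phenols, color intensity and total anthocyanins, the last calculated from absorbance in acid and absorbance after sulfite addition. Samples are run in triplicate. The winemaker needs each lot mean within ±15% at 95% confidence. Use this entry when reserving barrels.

1. Assign each measure its own between-barrel coefficient of variation (CV), preferably from similar year-old wine. Otherwise assume 3% for phenols and color, and 37% for anthocyanins. Once about half the pigment has polymerized, subtracting sulfite-resistant color leaves a small remainder that magnifies modest differences. These defaults rest on limited evidence and exclude used barrels and other toasts.
2. Solve n = (t × CV/15)², with n − 1 degrees of freedom, and round up. The most variable essential measure sets the count, so although three or four barrels cover color, anthocyanins need about 26.
3. Before reserving that many, pilot liquid chromatography or the pH-differential assay beside ours on the same samples. Their CVs can be 3–10%, and 10% requires only five barrels. The gap is unexplained, so confirm it here.
4. Do not substitute extra replicates for barrels, because replicates reduce only assay noise.
5. If the count remains unaffordable, agree on a wider interval or another suitable outcome.
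6. Report the interval achieved from individual barrel means, because planning CVs are only estimates.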